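Whatever a detector fails to recognise, it records as missing.

In hybrids of two fruit fly species, a standard antibody binds only one parent's version of the germ cell protein Vasa. Young germ cells may display just the other version, so populated parts of the ovary appear vacant.

In a protease assay, a mass spectrometer tuned to an intact peptide loses sight of molecules that pick up oxygen. They are scored as cleaved, and the peptide seems less resistant than it is.

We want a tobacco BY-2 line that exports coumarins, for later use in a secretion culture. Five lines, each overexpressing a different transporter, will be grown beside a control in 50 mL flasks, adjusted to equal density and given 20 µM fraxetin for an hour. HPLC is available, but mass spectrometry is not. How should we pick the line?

Here too the target can take several forms, and measuring the familiar one would leave the rest uncounted.

- **Seen:** one parent's Vasa, unmodified peptide, free fraxetin.
- **Unseen:** the other Vasa, oxidised peptide, the fraxetin glycosides that BY-2 cells rapidly make and store.
- **Misjudged:** cell number, stability, retention.

In this system the error can even invert the ranking. An exporter can raise the free pool while depleting the larger conjugated one, so choosing the cells with least fraxetin could eliminate the line we want.

As with the peptide, add the forms together, but do it for both cells and medium, since transport concerns location. Assay each fraction before and after β-glucosidase treatment, confirming that hydrolysis is complete. Convert the totals to moles per flask and check recovery of the dose. Among lines with comparable recovery, choose the one whose cellular share falls furthest below the control's, with the balance appearing in the medium.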